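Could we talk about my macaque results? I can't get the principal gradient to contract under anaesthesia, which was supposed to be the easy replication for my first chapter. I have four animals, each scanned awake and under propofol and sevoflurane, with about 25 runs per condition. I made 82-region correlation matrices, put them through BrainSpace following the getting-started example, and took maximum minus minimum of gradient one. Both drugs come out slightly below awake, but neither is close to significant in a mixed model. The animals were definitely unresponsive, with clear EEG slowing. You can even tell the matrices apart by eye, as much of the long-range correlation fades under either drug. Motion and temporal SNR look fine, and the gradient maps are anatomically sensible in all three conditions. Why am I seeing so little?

My best bet is that BrainSpace's settings are hiding your effect. By default it keeps each row's strongest 10%, about eight connections here, so the fading long-range correlations are probably excluded even awake. The usual normalised-angle kernel may flatten the remaining contrast.

1. Plot the thresholded matrices to see whether they now look alike. Rerun with a cosine kernel at sparsity 0.9, and normalised angle at 0.9, 0.5 and 0.1 (keeping 10%, 50% and 90%). Leave alpha at 0.5, as it matters little. If any affinity graph fragments, which can inflate range, keep more connections for all scans. Check that the direction agrees across settings and report every standardised effect, keeping your planned replication as primary.
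2. If little changes, normalisation may be hiding a uniform weakening. Plot anaesthetised against awake edges, where a straight line through the origin suggests simple scaling.
3. Check for swapped gradients in individual runs, align to one awake template, and try standard deviation, which is steadier than range.

With four animals, show each one's effect. If contraction remains absent, quantify the fading directly as correlation against distance.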